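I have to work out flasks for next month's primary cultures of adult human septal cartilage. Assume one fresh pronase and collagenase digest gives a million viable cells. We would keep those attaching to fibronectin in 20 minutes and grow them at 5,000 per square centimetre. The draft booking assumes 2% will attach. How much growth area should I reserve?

I should expect nearer half to attach, so the draft's 4 cm² would be badly overcrowded. My starting guess will be 55%, giving 550,000 ÷ 5,000 = 110 cm², with room for 35–70%, or 70–140 cm². Labs disagree on this selection, so I'll count our first digests and resize accordingly.

Do we even need the step? It brings no detectable early growth benefit, and stem cell markers rise in culture regardless. I'll reserve 200 cm², enough for the whole digest, and grow it unsorted unless selection wins a same-donor comparison.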